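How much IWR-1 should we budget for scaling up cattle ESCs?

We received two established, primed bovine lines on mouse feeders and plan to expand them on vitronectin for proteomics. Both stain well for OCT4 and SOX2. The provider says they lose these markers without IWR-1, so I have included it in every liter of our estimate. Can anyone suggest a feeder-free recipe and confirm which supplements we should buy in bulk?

Best answer: Test IWR-1 on vitronectin before buying in bulk. Your provider is right about feeder culture, but the inhibitor seems to counter WNT from the feeders themselves. With vitronectin, FGF2 and Activin A, both markers can persist without it for four passages or more. Labs have had mixed results, so confirm this in your hands.

Adapt both lines in N2B27 containing 1% low-fatty-acid BSA, 20 ng/mL each of FGF2 and Activin A, and 2.5 µM IWR-1. Avoid substituting Essential 6 or knockout serum replacement. Passage every three to four days at 1:5 to 1:10, with 10 µM Y-27632 at seeding. A monolayer is normal.

Then run the comparison that matters most, using CHIR99021 to activate WNT:

| IWR-1 | CHIR99021 | Expected OCT4 and SOX2 |
|---|---|---|
| 2.5 µM | None | Retained |
| None | None | Retained |
| None | 3 µM | Lost |
| 2.5 µM | 3 µM | Retained |

Compare growth and staining after four to five passages, including withdrawal on feeders as your positive control for marker loss. The second row answers your purchasing question. The last two show that WNT can still disrupt the cells and that your inhibitor blocks it. If the second row fails, keep IWR-1 and investigate feeder carryover or the cells' own WNT.

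Next, omit each growth factor in turn. Cultures should die after about two passages without FGF2 and differentiate without Activin A, so budget for both. TGFβ1 at 3 ng/mL will not replace Activin A.

Support for omitting IWR-1 is limited to short-term growth and staining. Confirm extended stability, karyotype and differentiation capacity before removing it permanently, and retain it for feeder stocks and derivations. The feeders' role is also unproven. You can probe it using feeder-conditioned medium with and without IWR-1, holding Activin A constant.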